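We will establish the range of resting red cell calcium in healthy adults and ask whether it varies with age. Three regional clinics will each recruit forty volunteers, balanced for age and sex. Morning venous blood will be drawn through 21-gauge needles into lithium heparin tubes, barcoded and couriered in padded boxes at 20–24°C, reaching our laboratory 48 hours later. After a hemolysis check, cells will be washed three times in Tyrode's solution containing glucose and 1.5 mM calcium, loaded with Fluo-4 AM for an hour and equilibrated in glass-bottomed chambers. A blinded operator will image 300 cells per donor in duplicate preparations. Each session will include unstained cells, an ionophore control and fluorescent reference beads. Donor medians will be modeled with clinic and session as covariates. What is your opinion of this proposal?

Red cells keep free calcium at roughly 50 nM against more than 1 mM in plasma, using a pump that depends on ATP from glycolysis. I therefore need to know whether their fuel lasts the journey. Blood starts with about 5 mM glucose and, at room temperature, loses roughly 0.2 to 0.4 mM per hour. Lithium heparin supplies no nutrients, so glucose would be gone in about 12 to 25 hours. The cells could then spend a day or more without it, while lactate accumulates and ATP falls. Heparin also leaves plasma calcium available to leak inward as pumping weakens.

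Could washing and loading in glucose reverse this? Some cells would probably rebuild ATP and expel calcium, but I would not expect an hour or two to restore degraded adenine nucleotides, lost potassium or shed membrane uniformly. Depleted cells may also load and retain Fluo-4 differently. Donor medians could therefore reflect tolerance of starvation, and any age trend could be created or concealed by it. Equal shipping times would not remove that bias, nor would clinic and session covariates. The hemolysis check would miss depleted cells that remain intact, while beads and ionophore show only that the instrument and dye respond.

Other concerns seem smaller. Shear during collection can admit calcium, but a 21-gauge needle is ordinary, and healthy cells should clear a brief influx within minutes. Hemoglobin attenuates fluorescence, yet Fluo-4 is a practical choice for red cells, giving a relative range that the beads help compare between sessions. The calcium in the Tyrode's solution is close to physiological and appropriate for a resting measurement.

I would make one change before recruiting: begin washing and imaging preparations within roughly four hours of collection, using same-day transport or bringing donors to the laboratory. I am quite confident that the 48-hour delay risks distorting resting calcium, although I cannot predict how large the error would be.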